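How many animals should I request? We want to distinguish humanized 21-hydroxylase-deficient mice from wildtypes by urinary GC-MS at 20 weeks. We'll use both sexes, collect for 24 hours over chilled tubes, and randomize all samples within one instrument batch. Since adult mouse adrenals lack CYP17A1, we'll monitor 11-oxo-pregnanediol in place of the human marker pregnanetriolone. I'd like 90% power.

Batch effects would be many people's first concern, but your single randomized run deals with them. The weaker link is that you have corrected for how another species makes a compound while assuming that it disposes of the compound as we do. Where the clearing enzymes differ, the surplus can emerge at a mass that nobody is recording.

You are right that progesterone accumulates. Mice, however, hydroxylate steroids heavily, characteristically at position 6, and your target allows for too little of this. It may still carry some signal, but you risk underestimating the separation and spending animals on a weak endpoint.

Base the calculation on tetrahydroprogesterone with three further hydroxyl groups, provisionally placed at 6, 11 and 16. This is strongly raised in mutant males and females. Tetrahydrocorticosterone can support it in females only, as even wildtype males have none detectable.

Request a small genotyped pilot group first, and compare full scans within each sex. The methyloxime-trimethylsilyl derivative should have a mass of 683, with fragments at m/z 652 and 562. Check the complete spectrum and retention index, select ions from what you observe, and use that peak's difference and variance to calculate numbers separately for each sex.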